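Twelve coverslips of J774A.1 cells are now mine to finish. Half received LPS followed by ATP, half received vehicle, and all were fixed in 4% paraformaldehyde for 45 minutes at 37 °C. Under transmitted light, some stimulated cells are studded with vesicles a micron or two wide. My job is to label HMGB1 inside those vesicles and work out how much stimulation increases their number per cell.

My habit would be 0.1% Triton X-100, but fixation doesn't secure these vesicles well. As little as 0.01% SDS plus 0.004% Triton can release them, leaving cells that seem to have secreted very little.

I'll take transmitted-light counts first. Then I'll add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton to 9.79 mL of PBS, making 0.0015% SDS and 0.0006% Triton. Every coverslip gets 8 minutes at room temperature and one gentle PBS wash, pipetted away from the cells. The 5% serum block, hour-long antibody incubations and remaining washes will contain no detergent.

In confocal stacks, I'll count vesicles above 0.5 µm, excluding any with DAPI-positive nuclear fragments. I should expect to lose about half despite this care, so my numbers will be lower bounds. Dividing final transmitted-light counts by initial ones will estimate retention in each group. I'll also report the fraction of cells bearing vesicles, since secretion is unsynchronized.

The recipe rests on one marker, so I need HMGB1 signal above isotype and no-detergent controls before trusting it.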